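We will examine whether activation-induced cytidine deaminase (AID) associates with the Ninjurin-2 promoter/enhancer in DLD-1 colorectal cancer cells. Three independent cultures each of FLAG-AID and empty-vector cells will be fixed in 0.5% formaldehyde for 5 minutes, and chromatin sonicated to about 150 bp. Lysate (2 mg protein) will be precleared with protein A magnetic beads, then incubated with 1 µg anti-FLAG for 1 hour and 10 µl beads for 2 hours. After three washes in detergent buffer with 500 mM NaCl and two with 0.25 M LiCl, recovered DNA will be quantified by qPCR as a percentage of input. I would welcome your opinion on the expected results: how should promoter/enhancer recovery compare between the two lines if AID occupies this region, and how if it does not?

I first ask whether real occupancy would survive this procedure. The fixation is light and AID contacts can be transient, so yield may be modest, but covalently linked complexes should withstand the salt and LiCl washes. Capture also depends on the unspecified antibody. Rabbit anti-FLAG suits protein A, whereas mouse IgG1, such as M2, binds it weakly and is better paired with protein G. I would confirm FLAG-AID recovery by immunoblot.

Could I get enrichment without occupancy? Open promoters can be sticky, but the empty-vector cells control for bead and antibody background, and input normalization accounts for DNA abundance. AID could bind nucleic acid after lysis, although those uncrosslinked contacts should largely be removed by the stringent washes. A negative locus would reveal any general increase in background.

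If AID occupies the region, I expect a reproducibly higher percentage of input from FLAG-AID cells than from empty-vector cells, plausibly severalfold, with low absolute recovery. If it does not, both lines should give similar, low background values. I would keep amplicons at roughly 60–100 bp to suit the short fragments, and read enrichment as association with the region, which need not mean direct binding or deamination.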